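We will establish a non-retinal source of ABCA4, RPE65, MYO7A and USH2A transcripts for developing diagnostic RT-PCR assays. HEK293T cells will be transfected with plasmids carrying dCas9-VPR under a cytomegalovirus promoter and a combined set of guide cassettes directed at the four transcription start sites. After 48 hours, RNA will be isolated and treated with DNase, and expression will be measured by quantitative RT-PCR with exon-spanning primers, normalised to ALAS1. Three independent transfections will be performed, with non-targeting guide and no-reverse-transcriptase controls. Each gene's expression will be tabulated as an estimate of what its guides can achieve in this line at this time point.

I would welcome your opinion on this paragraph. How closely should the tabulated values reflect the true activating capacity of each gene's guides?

The values should reflect each guide set's activity reasonably closely, and the paragraph appropriately limits its claim to this line and time point.

HEK293T cells transfect efficiently, the cytomegalovirus promoter is strong in them, and 48 hours allows both activator and transcripts to accumulate. DNase, exon-spanning primers and no-reverse-transcriptase controls guard against signal from DNA. The non-targeting control supplies a matched baseline, ALAS1 corrects for input, and three transfections show the variability.

I considered whether pooling the guides would make them compete for dCas9-VPR and so understate their capacity. A serious shortfall would require the activator to be scarce. Here it is heavily overexpressed, and each gene offers only a few promoter copies per cell, so sharing it among four genes should still leave plenty for each. Any reduction is likely to be modest beside the induction of nearly silent genes, which with effective guides runs roughly from tens to thousands of times baseline. The design is suitable as written for establishing a transcript source.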